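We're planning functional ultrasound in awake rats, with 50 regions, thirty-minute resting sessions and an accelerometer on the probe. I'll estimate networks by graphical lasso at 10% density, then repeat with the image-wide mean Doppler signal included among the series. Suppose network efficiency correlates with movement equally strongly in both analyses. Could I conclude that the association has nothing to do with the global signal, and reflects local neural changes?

Your inference rests on a variable having been controlled because a regularised model was allowed to use it. When an adjustment changes nothing, either the variable is irrelevant or the adjustment was ineffective. Regularisation makes the second a live possibility, as it may shrink away the links through which the variable would act.

The Doppler mean could thus carry much of the movement effect and still produce your two matching results. You would have dismissed a global contribution without testing it, and gained no evidence of a neural origin.

Human fMRI gives reason for this suspicion, though the evidence is slender and the mechanism unresolved. Graphical lasso metrics depend on motion at roughly 5–25% density, and become largely independent of it only in denser graphs. Including the global signal as a series leaves that dependence alone, yet regressing it out beforehand reduces it.

To find out for ultrasound, first see whether your extra node acquires edges or changes any regional ones. Then regress every regional trace on the image-wide mean, fit the residuals at the same 10% density, and repeat across 2–50%. Compare the movement correlations with the unregressed ones using a paired bootstrap over rats. A drop after regression would implicate the global signal, even though adding it as a node had done nothing.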